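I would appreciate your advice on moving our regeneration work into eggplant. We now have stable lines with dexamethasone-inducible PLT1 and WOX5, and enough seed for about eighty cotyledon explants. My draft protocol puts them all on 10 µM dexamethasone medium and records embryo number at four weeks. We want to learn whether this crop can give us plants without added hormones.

Dosing the medium is the standard choice, but it could give you impressive counts and no plants. In tomato it causes mass formation of globular structures that go no further, whereas a loaded bead produces a smaller number able to finish development. Eggplant may differ, as Arabidopsis roots regenerate on dexamethasone medium, so test both routes.

Divide your explants among dexamethasone beads, solvent-only beads and your drafted treatment. For beads, dispense sterile 1.6% alginate, 10 µl at a time, into plenty of 1% calcium chloride. Give them more than an hour in liquid Murashige and Skoog medium with vitamins, sucrose (20 g/l) and MES (0.5 g/l), pH 5.8. Transfer them to the same solution with 10 µM dexamethasone or solvent, trying two hours initially.

Position one on each cotyledon's upper side, keeping the underlying medium free of inducer and hormones. If nothing responds, try fresh beads. If crowded globules stall, remove beads sooner or load less dexamethasone.

Culture cotyledonary embryos without inducer, and decide by rooted plants per explant. Tomato needs around eleven weeks to make shoots, so budget at least that long.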